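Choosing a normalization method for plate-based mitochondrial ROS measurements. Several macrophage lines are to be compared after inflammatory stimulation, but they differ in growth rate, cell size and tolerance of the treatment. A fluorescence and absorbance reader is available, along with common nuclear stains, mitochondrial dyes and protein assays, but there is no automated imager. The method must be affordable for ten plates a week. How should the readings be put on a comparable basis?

Normalize each well's background-subtracted ROS signal to its DNA content, measured afterwards with Hoechst 33342. This approximates signal per remaining cell, is much less affected by cell size than protein is, and costs very little at ten plates a week.

Seed each line to reach about 70 to 80% confluence on the assay day. After stimulation, dye loading and gentle washing, read ROS in the live cells. Then fix in 4% formaldehyde for 15 minutes, stain with Hoechst at 1 to 2 µg/mL for 20 minutes, wash and read at about 350 nm excitation and 460 nm emission. Subtract each channel's blank before dividing, and use multipoint reading if available to average out patchiness. Run a cell dilution series once per line to establish the linear range and convert fluorescence to cell number, since DNA per cell varies with ploidy and cell cycle.

Treatment tolerance needs a separate check, because Hoechst also counts attached dead cells, and oxidized MitoSOX can stain their nuclei brightly. Measure supernatant LDH, or use a membrane-impermeant DNA stain in parallel wells against a fully lysed control. Choose a dose and time at which even the most sensitive line remains roughly 85 to 90% viable, as no denominator corrects for extensive death.

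If the lines differ in pyroptosis, rupture can hide higher ROS in the sensitive ones. In that case, run them with and without 5 mM glycine, present from an hour before stimulation through reading. It limits rupture while leaving gasdermin D pores active, but will not help with apoptosis or detachment. Protection may vary with the stimulus, so confirm that it equalizes LDH release. DNA stains cannot verify this because they enter through the pores.

Larger cells may also contain more mitochondria. Measure MitoTracker Green (about 100 nM) per cell in parallel unfixed wells for each line and treatment, treating it as supporting evidence because oxidation and membrane potential can affect it. A BCA assay is the better choice if you want ROS per unit biomass, while crystal violet is a cheap fallback if the reader lacks UV excitation, although it also depends on cell size.

Report both ROS per cell and fold change over each line's own untreated control, since fold change alone hides baseline differences. Include a common reference line and antimycin control on every plate, and use independent experiments as your replicates.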